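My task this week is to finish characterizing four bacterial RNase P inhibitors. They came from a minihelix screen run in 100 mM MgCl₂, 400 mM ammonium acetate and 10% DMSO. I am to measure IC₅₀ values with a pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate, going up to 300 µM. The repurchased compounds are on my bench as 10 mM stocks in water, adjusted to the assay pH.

Does the change of assay call for anything special? It would if DMSO came along with the compounds. The enzyme can handle around 30% on a minihelix with lots of magnesium and salt, but only about 2% on the mimic in this weaker buffer. Carrying over the screening percentage could then suppress cleavage in every well.

These stocks are in water, though, so no DMSO enters my reactions. I have no reason to titrate it or to reformulate in PEG 200, and my vehicle control is already free of organic solvent.

I'll run ordinary dose-response curves. The top dose takes 1.5 µL of stock per 50 µL reaction. I'll dilute serially in water, add equal volumes throughout, and include water-only and no-enzyme controls. Then I'll take initial rates from the linear phase, divide by the water control and fit the curves. As usual, I'll confirm inhibition on a denaturing gel and check whether the compounds bind the enzyme or just the substrate. I won't expect the potencies to match the screen.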